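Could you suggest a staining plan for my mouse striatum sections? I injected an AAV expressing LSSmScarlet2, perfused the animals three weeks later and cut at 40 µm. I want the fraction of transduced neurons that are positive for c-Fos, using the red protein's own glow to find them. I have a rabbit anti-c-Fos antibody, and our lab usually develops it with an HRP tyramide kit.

Detect c-Fos with a far-red fluorophore-conjugated secondary, and leave out the kit's hydrogen peroxide block. Even 0.3% peroxide for 15 minutes at room temperature can completely quench LSSmScarlet2, erasing the neurons you need to count. Without HRP detection, that step serves no purpose anyway.

Wash in PBS three times for 5 minutes, block for an hour in 5% normal serum with 0.3% Triton X-100, then apply your primary and secondary as usual. Image one section before and after staining at identical settings to confirm that dim red neurons remain countable.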